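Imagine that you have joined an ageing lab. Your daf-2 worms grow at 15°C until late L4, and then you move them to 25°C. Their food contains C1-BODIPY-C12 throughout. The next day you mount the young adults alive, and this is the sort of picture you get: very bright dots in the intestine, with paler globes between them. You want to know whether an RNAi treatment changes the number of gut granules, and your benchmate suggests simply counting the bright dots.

Should you take that advice? With this dye, you answer by asking what stage is on the slide.

There is a case in which the advice would fail. Shift daf-2 larvae to 25°C at L1, feed them the dye as they develop, and about 48 hours later you have new dauers whose bright structures are predominantly lipid droplets. Count those as gut granules and you have counted the wrong organelle. There, you would test the identity by imaging matched dauers that lack gut granules, using glo-4, and asking whether the pattern stays.

Now look at when our shift happened. It came at late L4, well after the dauer decision, and we imaged adults. In L4 larvae and adults, the usual working interpretation holds, and the brightest puncta are taken to be gut granules. Your benchmate is right, so let us do the ordinary analysis.

First, match the treated animals and the empty-vector controls for adult age, and give them the same dye concentration for the same time. Second, choose exposure settings that keep the brightest dots below saturation, and hold them constant. Third, collect a stack through the same stretch of intestine in every worm. Fourth, use the controls to set a threshold that admits the bright dots and leaves out the pale globes. Fifth, apply it to all the files with the treatment names hidden, checking that touching dots have been separated. Sixth, compare counts per animal across independent experiments, because many dots from a single worm still represent only one worm.

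Finally, write down what you measured. Your legend should say that you counted brightly labelled puncta, interpreted as gut granules, in live young adults fed C1-BODIPY-C12. Including the stage lets your reader see why that interpretation is reasonable.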